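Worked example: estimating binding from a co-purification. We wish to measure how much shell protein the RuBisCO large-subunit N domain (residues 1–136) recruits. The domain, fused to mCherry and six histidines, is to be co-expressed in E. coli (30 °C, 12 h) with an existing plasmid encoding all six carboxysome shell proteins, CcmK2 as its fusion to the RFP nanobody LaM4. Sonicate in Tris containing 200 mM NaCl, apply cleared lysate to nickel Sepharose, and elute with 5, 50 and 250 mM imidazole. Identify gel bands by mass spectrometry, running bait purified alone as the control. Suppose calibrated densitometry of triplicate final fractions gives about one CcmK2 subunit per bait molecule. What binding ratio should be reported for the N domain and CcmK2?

The number depends on how CcmK2 reaches the final fraction. It is made as a fusion to LaM4, a nanobody that binds mCherry, and the bait carries mCherry. The two proteins therefore have a way to associate in the cytoplasm that does not involve the N domain at all.

That route would be negligible only if it were weak or blocked. LaM4 binds with roughly nanomolar or better affinity, while overexpressed proteins are likely to be at micromolar concentrations, so binding should approach saturation. Sonication, 200 mM NaCl and imidazole should leave the complex intact. Some assembled shell material may be lost in the clearing spin, and unbound protein washes through, but the histidine tag retains the bait, its mCherry retains LaM4, and CcmK2 follows covalently. Other shell proteins can then come along through their contacts with CcmK2.

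One nanobody binds one mCherry, so this route alone can deliver about one CcmK2 subunit per bait, which is the entire observed signal. CcmK2 also forms hexamers, allowing unoccupied subunits to ride along, while excess free bait would lower the ratio. The exact figure thus reflects expression and recovery as well as occupancy. Mass spectrometry and densitometry can correctly identify and quantify the bands without revealing which surfaces held them together, and bait purified alone cannot expose the problem because it never meets the nanobody.

No binding ratio for the N domain and CcmK2 should be reported. The roughly 1:1 recovery most likely reflects mCherry binding to LaM4, and it neither demonstrates nor excludes N-domain binding. The experiment should be repeated with CcmK2 lacking LaM4, or with bait lacking mCherry, alongside a matched tag-only bait co-expressed with the shell proteins. With the present shell plasmid, mCherry-His6 without the N domain would be expected to recover about as much CcmK2.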